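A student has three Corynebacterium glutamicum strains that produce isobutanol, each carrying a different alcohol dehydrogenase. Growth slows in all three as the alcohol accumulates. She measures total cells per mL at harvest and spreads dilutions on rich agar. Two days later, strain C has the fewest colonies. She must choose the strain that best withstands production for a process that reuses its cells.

She should keep the plates and recount them daily, choosing only once all three strains have stopped adding colonies.

**1. Why is the two-day comparison insufficient?**

Cells harmed by their own product may pause for days before dividing, and changing one enzyme can change that pause. Strain C could have few survivors, or it could have the most survivors and the slowest recovery. Additional replicates read on day two would all carry the same ambiguity.

**2. How does she know when to finish?**

She protects the agar from drying, dots each new colony, and waits for two successive days without additions in every strain. She should budget five days or more. That duration has little evidence behind it and may differ for this species, so her daily tallies decide.

**3. What should she compare?**

From plates ending with about 30–300 colonies, she calculates culturable fraction = colonies / (mL spread × dilution × total cells/mL), writing dilution as a fraction. She lists days to plateau separately, since a slow strain can finish either high or low.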